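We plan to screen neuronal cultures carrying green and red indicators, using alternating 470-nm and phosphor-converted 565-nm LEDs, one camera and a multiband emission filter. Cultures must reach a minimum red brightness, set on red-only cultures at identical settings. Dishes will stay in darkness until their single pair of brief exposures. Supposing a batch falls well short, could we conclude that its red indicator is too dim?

Bleaching would be the usual objection, but these dishes will have had no earlier illumination.

A less familiar issue is that two emitters share a detector, so light from either can be credited to the other. Your 565-nm LED also emits near 425 nm. That violet light can slip through an excitation filter and excite the green indicator, whose glow then enters the red frames. This would matter if you were interpreting red fluctuations or accepting a borderline batch.

However, the leak can only add light, and it cannot have raised your cutoff, which comes from cultures without green indicator. A batch that falls short with that possible help would also fall short without it. Run the screen as planned, and conclude that such a batch is too dim.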